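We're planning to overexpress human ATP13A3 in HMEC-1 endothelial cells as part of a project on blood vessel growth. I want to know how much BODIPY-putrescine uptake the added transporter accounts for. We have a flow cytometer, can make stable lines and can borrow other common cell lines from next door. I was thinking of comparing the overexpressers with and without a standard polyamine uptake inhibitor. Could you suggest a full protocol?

Most people would add benzyl viologen and call the lost fluorescence the transporter's share. That only works if the drug blocks the uptake in question. It lowers native uptake in MCF7 cells, yet makes no detectable difference in MCF10A cells overexpressing human ATP13A4, where the transporter raises uptake at least tenfold. The spermidine analog MGBG does reduce uptake there. Neither finding settles what happens with ATP13A3 in endothelial cells, so choose your blocker by a direct test.

1. Make matched lines overexpressing wild-type ATP13A3 and a catalytically inactive mutant, and confirm similar expression. This pair is the most important part of the design, because it measures the contribution without depending on a drug.
2. Plate both lines with parental HMEC-1 cells. Borrow MCF7 cells to confirm that both drug stocks work.
3. Give replicate wells of each line 1 mM benzyl viologen for 90 minutes, 10 µM MGBG for 30 minutes, or matched vehicle. Time the pretreatments to finish together.
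4. Add 1 µM BODIPY-putrescine for 2 hours, keeping some wells unlabeled for background. Avoid longer exposures, since both drugs can harm cells and MGBG also inhibits polyamine synthesis.
5. Wash, harvest and stain for viability. Record the dead fraction and the background-corrected median fluorescence of live single cells.
6. Subtract mutant from wild type for each treatment. You need a clear difference with vehicle before you can assess either drug. If there is none, review expression and assay conditions first.
7. See whether each drug narrows that difference across independent runs. This identifies a working blocker, but does not reveal why another fails.

If benzyl viologen clearly narrows the difference and leaves the cells healthy, use it. If MGBG is the only one that does, use MGBG. If neither does, both may simply be ineffective here, so report the difference between wild type and mutant as the added transporter's contribution.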